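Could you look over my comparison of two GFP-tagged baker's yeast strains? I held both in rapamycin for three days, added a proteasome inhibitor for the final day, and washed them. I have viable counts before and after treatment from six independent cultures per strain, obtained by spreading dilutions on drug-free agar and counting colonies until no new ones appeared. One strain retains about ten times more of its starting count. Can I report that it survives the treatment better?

Yes, provided the difference holds across your replicates. Survival rankings can mislead when they come from dye exclusion or GFP, because drug-arrested cells may keep both and never divide again. Your counts come from colonies on drug-free agar, so every survivor you scored has already regrown, and no separate recovery experiment is needed. Divide each culture's final colony-forming units per millilitre by its starting value, compare the log fractions between strains with Welch's t-test, and report the fold difference with its confidence interval, along with the absolute counts and incubation time.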